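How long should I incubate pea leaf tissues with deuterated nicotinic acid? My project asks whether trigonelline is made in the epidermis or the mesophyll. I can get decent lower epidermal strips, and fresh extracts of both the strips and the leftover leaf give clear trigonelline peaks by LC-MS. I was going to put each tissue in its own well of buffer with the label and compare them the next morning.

Change the order before worrying about the duration: feed the whole leaf, and take your strips at harvest. Isolated epidermis may fail to keep what it makes. In lupin, nearly all its alkaloid can disappear within hours, so an active tissue looks idle. Saving the buffer is no sure remedy, because death or metabolism could be responsible as well as export.

Put the cut petioles of detached leaves in labeled nicotinic acid solution and leave them feeding under your usual growth conditions. Run a small pilot to find a concentration that gives signal without wilting, and give controls the same concentration unlabeled.

Take at least three leaves each at 0, 6, 10, 18 and 24 hours. A single overnight sample could miss the origin if the product has already spread. Strip the lower epidermis and put strip and remainder straight into liquid nitrogen in separate tubes. Your remainder still carries upper epidermis. For mesophyll with some veins, stick a piece to a slide with its upper face down, freeze it on dry ice and scrape the exposed side.

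Quantify labeled nicotinic acid, labeled trigonelline and unlabeled trigonelline against an internal standard and tissue mass. Plot labeled trigonelline over time, along with 100 × labeled / (labeled + unlabeled). The producer should generally pull ahead on both plots, but remember that a small starting pool inflates the percentage. Then look at the precursor. A tissue that leads despite holding less labeled nicotinic acid probably isn't just better supplied.

It could still be importing quickly, so image early leaves by mass spectrometry, or measure biosynthetic gene expression in fresh fractions if you have a validated target.

This schedule has only narrow support from lupin, and pea may differ. Feed longer if labeling is faint. You can also test your strips by comparing their unlabeled trigonelline before and after a night in buffer.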